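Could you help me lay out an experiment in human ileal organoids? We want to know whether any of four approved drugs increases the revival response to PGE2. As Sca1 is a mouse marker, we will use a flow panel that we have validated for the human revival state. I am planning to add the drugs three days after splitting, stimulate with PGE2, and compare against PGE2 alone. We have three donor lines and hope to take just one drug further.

Add a Day 1 pretreatment arm before you eliminate any drug. In mouse small intestinal organoids, 500 µM melatonin strengthens PGE2 induction of Sca1+ cells when given on Day 1 and does not when given on Day 3. PGE2 alone is effective at both ages, so seeing it work cannot tell you that you dosed at a useful time. This timing has not been established for human cultures or your drugs, which is why I would test both ages.

First, split a single passage of each donor line into two sets. Start pretreatment on Day 1 in one set and on Day 3 in the other. That gives you three independent cultures at each age.

Second, give each set vehicle, drug alone, PGE2 alone, drug plus PGE2, and melatonin plus PGE2. The mouse doses, 500 µM melatonin and 500 nM PGE2, are reasonable starting points. Run mouse small intestinal organoids with Day 1 melatonin alongside, with their own controls, so that you have a reference known to respond.

Third, keep the lengths of pretreatment and stimulation equal between sets, which means harvesting them on different days. Compare each well only with controls of its own age, since the PGE2 response can itself change with age.

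Fourth, use the marker-positive fractions to calculate (combination − vehicle) − (drug − vehicle) − (PGE2 − vehicle). A consistently positive value indicates enhancement.

Finally, choose the schedule from that value. If just one age works, adopt it. You will have learned that timing matters, though not why. If both work, take the more convenient. If neither works but early melatonin enhances in your human lines, accept the negative for that dose and those ages. If melatonin fails in the human lines, use the mouse wells to check your reagents and handling, and troubleshoot before dropping a drug.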